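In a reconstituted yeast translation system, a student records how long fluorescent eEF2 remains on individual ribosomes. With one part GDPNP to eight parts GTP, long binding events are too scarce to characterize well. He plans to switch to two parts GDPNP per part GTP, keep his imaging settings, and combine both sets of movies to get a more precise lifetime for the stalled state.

Question 1. What does combining the movies assume, and why might that fail?

It assumes that the mixture changes only how often stalls begin. Bacterial EF-G, however, appears to trade GDPNP for GTP while ribosome-bound, then hydrolyze it and depart. With more analog around, the emptied pocket more often refills with analog, and stalls lengthen severalfold. If eEF2 does likewise, a pooled lifetime describes neither mixture.

Question 2. What should he do instead?

He should run three or more ratios and a GTP-only control, holding total nucleotide fixed. Each condition gets its own maximum-likelihood fit to two exponentials, with the slow lifetime and slow fraction both free. Bleaching can conceal lengthening, so he should dim the laser until the dye lasts about ten times the longest expected dwell, or correct using 1/τ = 1/τobserved − 1/τbleach.

Question 3. How should he read the outcome?

A growing fraction with a steady lifetime fits departure with analog still bound. Growth in both supports exchange and rules out pooling. Exchange is only inferred even for EF-G, so eEF2 needs this test of its own.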